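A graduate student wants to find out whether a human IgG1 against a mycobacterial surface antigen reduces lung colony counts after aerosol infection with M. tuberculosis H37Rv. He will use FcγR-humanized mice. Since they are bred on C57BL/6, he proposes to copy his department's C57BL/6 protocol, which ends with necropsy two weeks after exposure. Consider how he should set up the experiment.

**1. Why is the common background insufficient reason to copy the necropsy date?**

With the Erdman strain, untreated humanized mice hold fewer lung bacteria than wild-type mice at week two, although they match them by week four. If H37Rv behaves similarly, his controls could be too low to display a real benefit.

**2. What schedule should he start from?**

He should borrow the one that works for Erdman. Mice inhale about 18 colony-forming units and receive 50 μg of antibody intraperitoneally on the day before exposure and the tenth day after it. Lung counts at about day 21 are the main outcome.

**3. The early gap is unproven for H37Rv. How can he check, and what should he choose?**

He can expose seven or eight untreated mice of each strain, matched and preferably co-housed, in a single run at his intended inoculum, then plate lungs on day 14. Unless the humanized counts are high and uniform enough to reveal the drop he expects, he should schedule necropsy for day 21.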